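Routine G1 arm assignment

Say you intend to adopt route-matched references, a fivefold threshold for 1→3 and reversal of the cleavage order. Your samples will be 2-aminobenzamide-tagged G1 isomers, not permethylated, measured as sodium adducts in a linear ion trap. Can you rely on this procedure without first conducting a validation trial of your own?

Yes. This glycan, tag and instrument type are the ones for which the route-dependent patterns are established.

1. Nanospray 50 µM glycan and 50 µM NaCl in 1:1 water/methanol to form sodium adducts.
2. Use helium, 30–40% normalized collision energy, Q 0.25, 30 ms activation and 1 u isolation, so that your conditions suit the references.
3. Reach m/z 730 from the doubly sodiated precursor in both orders, because order changes which loss leads for 6-G1.
4. Fragment it and measure m/z 670, 640 and 610, which report the 60, 90 and 120 Da losses.
5. Record 1→6 for about 4:6:1 with the shorter arm last and 5:3.5:1 with the core last. A single reference would make the former look mixed.
6. Set aside patterns fitting neither step 5 nor step 7. Look for equal-mass fragments, which can skew ratios, and calibrate with 6-G1 and 3-G1 before calling them mixtures.
7. Since 640 can lead for either linkage, record 1→3 only when it is at least fivefold above each neighbor both ways.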